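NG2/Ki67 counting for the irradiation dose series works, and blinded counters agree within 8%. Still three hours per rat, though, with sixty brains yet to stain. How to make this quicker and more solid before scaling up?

Before staining the sixty, add Iba1. Irradiation makes microglia divide, and they can label for NG2 and stay branched, so both counters could agree while inflating the OPC response. Count only nonvascular NG2+/Ki67+/Iba1− cells as presumptive dividing OPCs, and report Iba1+ cells separately. Check on a few sections that NG2+/Iba1− cells express PDGFRα. The overlap varies, so measure it by dose, region and time point, including shams.

For speed, I'd have software find the Ki67+ nuclei and let people judge only cell identity. Nuclei segment easily, whereas NG2's tangled processes don't.

Acquire tiled stacks with fixed settings, trace the region, and run StarDist or Cellpose through QuPath or Fiji. Set detection generously, since rejecting extras is quicker than hunting for misses. Confirm candidates at about 0.5 µm steps, requiring the marker around the nucleus and excluding vessel-hugging pericytes. If you need total OPC density, estimate it from systematic random counting frames, aiming for 150 to 200 cells per rat. Count dividing cells across the whole region, because they can be scarce.

Validate on eight to ten manually counted, triple-stained brains spanning the doses, looking for agreement near your 8% and no error that trends with dose. Irradiation can change NG2 morphology and add autofluorescent debris, so watch for both. Then freeze the settings and manually recount a blinded 10% as you go.

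Also recalculate your existing results using every second section. If the group means and spread barely move, you can halve the work even if automation disappoints. If imaging takes most of the three hours, try unattended 20× scans to locate candidates.

If you have a spare channel, pilot Olig2 or Sox10. A nuclear lineage marker excludes pericytes and macrophages and makes automated matching much easier. Either way, earlier brains need spare sections restained, or reporting as proliferating NG2+ cells that may include microglia. Balance doses across staining batches, reserve one lot of each antibody, and include a section from the same reference brain in every run.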